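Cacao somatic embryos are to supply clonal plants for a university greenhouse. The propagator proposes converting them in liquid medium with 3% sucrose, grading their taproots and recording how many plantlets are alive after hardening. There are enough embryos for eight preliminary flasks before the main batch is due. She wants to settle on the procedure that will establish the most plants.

**1. What is the best use of the eight flasks?**

Divide one embryo batch between four flasks with 3% sucrose and four with 3% glucose, keeping everything else alike. Score roots and glassiness at 30 days. Pot both groups directly, harden them together and count the survivors from each flask.

**2. Why not simply accept sucrose and add a rooting stage if needed?**

The conversion sugar can decide whether plantlets survive in soil. In Karimunda and Sreekara black pepper, 3% sucrose gives weak taproots, and about half the plantlets die in hardening even after a charcoal rooting passage. With 3% glucose they form thick, branching taproots, and nearly all survive direct potting. Whether cacao responds this way is unsettled, so assume no winner in advance.

**3. How should she choose the medium for the main batch?**

She should go by established plants. A pepper-like response would show as sturdier roots followed by more survivors in the glucose group. On that result she should convert the main batch in glucose, and otherwise retain sucrose.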